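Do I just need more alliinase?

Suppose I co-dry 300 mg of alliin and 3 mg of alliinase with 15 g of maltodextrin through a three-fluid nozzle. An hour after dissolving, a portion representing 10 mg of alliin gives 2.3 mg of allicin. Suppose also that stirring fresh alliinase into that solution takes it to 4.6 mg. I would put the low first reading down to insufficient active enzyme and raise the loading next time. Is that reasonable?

Yes. The rise to 4.6 mg settles it.

There is a case in which blaming the enzyme sends you the wrong way. When this pair is dried in maltodextrin at equal flows with alliinase in the inner channel, the yield is more than a fifth below that with alliinase outside. Such a powder lacks usable alliin, and its yield stays low after fresh enzyme is added.

Yours would recover completely. Each milligram of alliin can give at most 0.46 mg of allicin, so 10 mg can give 4.6 mg. All your substrate would therefore have survived, with half of it waiting to be converted. Your loading fits too, because 3 mg to 300 mg is 1:100, a ratio at which you should expect about half the yield.

Here is how to make the next batch.

1. Prepare 500 g of 3% w/w maltodextrin solution, which contains your 15 g of carrier, and divide it equally.
2. Dissolve 300 mg of alliin in one half. That is 2% of the total carrier mass.
3. Dissolve 30 mg of alliinase in the other half, bringing the ratio to 1:10. This is the change that matters. Going up to 1:1 would gain you nothing further.
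4. Run the alliin through the inner channel and the enzyme through the outer, at 2.5 mL/min apiece.
5. Dry with the inlet at 120 °C and the outlet no higher than 50 °C.
6. Seal the powder promptly and keep it dry, because humid storage destroys yield.
7. Dissolve a portion representing 10 mg of alliin, leave it for an hour and compare the allicin with 4.6 mg.

Go with your diagnosis and increase the alliinase tenfold.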